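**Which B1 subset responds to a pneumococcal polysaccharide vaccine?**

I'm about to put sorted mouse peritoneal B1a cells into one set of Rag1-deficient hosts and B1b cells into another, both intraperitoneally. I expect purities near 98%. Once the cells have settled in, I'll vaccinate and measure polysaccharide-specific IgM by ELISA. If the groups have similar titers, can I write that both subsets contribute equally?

**Best answer**

That sentence could credit B1a cells with antibody they didn't make. In some transfers into lymphocyte-deficient mice, recipients of highly pure B1a cells end up carrying both subsets, and their serum cannot be assigned to either. Findings vary from lab to lab, and the pattern isn't established for your antigen, so check your own animals.

1. Record the CD5 profile of each sorted input.
2. Transfer equal numbers, such as 5 × 10^5 cells, and allow four weeks for reconstitution.
3. Vaccinate at your usual dose, leaving some recipients of each subset unvaccinated.
4. At the endpoint, measure specific and total serum IgM. Lavage each peritoneum twice with 2 ml PBS and count the live cells.
5. Gate B1 cells as CD19-positive, IgM-high, IgD-low or negative, CD43-positive and CD23-negative. Divide them by CD5, placing the boundary with an isotype control.
6. For both subsets in every mouse, calculate subset number = live lavage cells × subset fraction of live cells.
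7. Compare what you recovered with what you injected.

The last step decides what you can say. If the phenotypes held, compare the groups as you intended.

If even the unvaccinated mice are mixed, try adding a few congenically marked B1b cells to the B1a input, to see whether contaminants outgrow it. If only vaccinated mice are mixed, CD5 loss on activation and antigen-driven outgrowth are both candidates, and the same spike-in is the first thing to try.

Dividing titers by total B cells won't rescue a mixed group. Nor will correlating titers with B1b numbers, because CD5 staining tells you a cell's present phenotype and not its ancestry. For mixed or uncounted recipients, word the result as "IgM in mice given B1a cells" and "IgM in mice given B1b cells," without naming the subset that secreted it.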